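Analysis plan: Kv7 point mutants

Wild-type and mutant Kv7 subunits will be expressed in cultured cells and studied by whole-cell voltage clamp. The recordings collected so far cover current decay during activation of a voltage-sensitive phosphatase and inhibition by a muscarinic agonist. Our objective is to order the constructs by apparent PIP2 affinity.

The ranking will rest on absolute current density at +40 mV, recorded with and without the PIP2-synthesizing kinase PIP5K at matched DNA amounts and subunit composition. We will calculate F = mean density with PIP5K / mean density without, bootstrap the differences and leave unresolved pairs tied. Larger F, with normal surface expression and low basal current restored to wild-type levels, will indicate lower apparent affinity. Depletion responses will be reported separately, because a mutant can withstand both treatments while requiring more PIP2. Evidence for that mismatch is limited, so key rankings will be checked with diC8-PIP2 in excised patches.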